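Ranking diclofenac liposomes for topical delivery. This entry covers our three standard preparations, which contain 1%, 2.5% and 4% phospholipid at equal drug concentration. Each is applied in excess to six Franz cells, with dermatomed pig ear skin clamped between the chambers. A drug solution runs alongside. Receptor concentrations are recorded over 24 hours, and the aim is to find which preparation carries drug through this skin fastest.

The only barrier in these cells is skin, and passage through it is the quantity wanted. In release tests, a synthetic filter is supposed to be inert, yet vesicles can associate with it and distort the ranking. Those tests need every formulation compared on several filters. Here there is no filter, and any interaction with skin belongs in the result, so use the ordinary permeation analysis.

1. Review each skin piece's integrity reading, because damaged skin exaggerates delivery.
2. Confirm that receptor concentrations stayed below about a tenth of saturation, because accumulating drug slows transfer.
3. Calculate the cumulative amount permeated per area, adding back drug removed in earlier samples, so that sampling does not depress the curve.
4. Fit the steady portion against time. Its slope is the flux, and its horizontal intercept is the lag. Plain time applies because an excess dose maintains a nearly constant gradient.
5. Compare fluxes with confidence intervals, accounting for the source animal, because skin varies between pigs.
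6. Report the order as a permeation ranking, since release rates may follow a different order.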